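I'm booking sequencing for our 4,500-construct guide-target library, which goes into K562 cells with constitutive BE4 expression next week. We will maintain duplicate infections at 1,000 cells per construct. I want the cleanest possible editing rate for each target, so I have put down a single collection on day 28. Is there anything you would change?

Move your main collections to days 10, 14 and 17. By day 28, editing can be lower and duplicates less alike even at your coverage, possibly because poorly editing cells outgrow the others. That timing is not established for every setup, so also sample days 3, 6, 21 and 27. Identify consecutive days when mean editing at positions 4–8 is near its peak and both duplicates and adjacent days agree. Within each infection, add up those days' edited reads and divide by their total reads. Include later collections only if they stay stable.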